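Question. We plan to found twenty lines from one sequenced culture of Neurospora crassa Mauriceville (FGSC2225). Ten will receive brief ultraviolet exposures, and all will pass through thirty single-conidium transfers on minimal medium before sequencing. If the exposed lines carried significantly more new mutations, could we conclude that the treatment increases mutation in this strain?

Model answer. Everything is measured in one established stock, and such stocks can bring unsuspected defects to an assay. A fly line used simply to drive gene expression, for instance, can itself be mutant for the gene in which its insertion sits.

For a defect to mislead, however, the affected process must contribute to the readout. Mauriceville largely lacks repeat-induced point mutation (RIP), probably because of its rid allele. In crosses it gains about 5 mutations instead of about 135, even with a proficient partner, so sexual rates require each parent's competence to be established.

These lines pass only through conidia, which are asexual spores. RIP does not operate during vegetative growth in any strain, so nothing is missing from either count. Compare mutations per line per transfer as usual, and conclude that the exposure increases mutation in this strain.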